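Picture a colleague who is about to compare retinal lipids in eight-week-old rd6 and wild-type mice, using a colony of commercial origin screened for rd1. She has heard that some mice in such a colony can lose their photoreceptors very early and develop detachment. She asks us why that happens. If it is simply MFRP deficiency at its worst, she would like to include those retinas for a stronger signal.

We know what causes that rapid loss: two copies of *Pde6b* rd10, a separate mutation that rd1 assays miss. Whether the detachment also needs the *Mfrp* defect hasn't been shown, but her choice is the same either way. Those retinas have no outer nuclear layer by six weeks, so she would be blaming MFRP for lipids lost with the photoreceptors.

She should leave them out. Have her Sanger sequence *Pde6b* exon 13 in her breeders, read c.1678C>T on the coding strand, and extract lipids only from offspring of C/C pairs.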